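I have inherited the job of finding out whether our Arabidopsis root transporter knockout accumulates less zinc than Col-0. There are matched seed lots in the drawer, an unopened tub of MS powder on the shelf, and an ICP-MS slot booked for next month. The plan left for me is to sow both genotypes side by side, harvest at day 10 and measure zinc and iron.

Before sowing, I need to know what is in that tub. Commercial MS can carry around 50 µM citrate, a chelator missing from the standard recipe. That is substantial beside 30 µM zinc and 100 µM iron. It can lower seedling iron and open a zinc gap between genotypes. Sowing side by side won't cancel something the knockout responds to differently.

So I'll make standard MS from individual salts, split it, and add 0, 0.5 or 1 mL of 100 mM citrate per litre, giving 0, 50 and 100 µM, all at pH 5.7. Each genotype gets three pools of about 200 seedlings per medium at day 10. I'll also harvest later, since a gap may emerge with age.

For each metal, I'll divide knockout by Col-0 and test the genotype-by-citrate interaction. Steady ratios would suggest citrate matters little. If the deficit needs citrate, I'll report a conditional phenotype, stating the medium and dose. Evidence for this effect is narrow, so these plates must tell me whether our line responds.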